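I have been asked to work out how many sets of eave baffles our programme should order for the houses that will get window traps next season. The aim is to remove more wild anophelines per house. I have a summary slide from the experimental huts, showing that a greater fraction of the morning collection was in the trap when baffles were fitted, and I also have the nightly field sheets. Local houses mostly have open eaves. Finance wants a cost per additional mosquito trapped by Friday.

I should cost the baffles from the absolute trap catch and hold the order until I have it. The slide's fraction could gain some 20 points simply because fewer mosquitoes were in the room, and I would then be pricing captures that never happened.

From the sheets I need trap, room and total anophelines per hut-night. I will estimate baffled-to-open ratios with intervals for all three, adjusting for hut, sleeper and date. Cost per additional capture is then the baffle cost per house-night divided by the baffled-minus-open difference in nightly trap catch.

If that difference could be zero, the cost has no upper bound, although a real gain remains possible. A flat catch with emptier rooms might mean restricted entry. That could be valuable, but nobody measured entry, so it needs its own case. A larger catch with an undiminished total would make diversion credible.

My baseline will be the open-eave huts, noting that escapees went uncounted. Findings elsewhere are mixed, so I will ask for a check in local houses before we buy.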